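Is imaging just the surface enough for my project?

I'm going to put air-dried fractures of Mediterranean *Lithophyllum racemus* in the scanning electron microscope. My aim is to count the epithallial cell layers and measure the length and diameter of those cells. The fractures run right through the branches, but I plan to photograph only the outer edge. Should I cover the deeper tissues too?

Crystallite shape varies within a specimen of this species, with regular rhomboids in the hypothallus but irregular forms in the perithallus and often the epithallus. That matters to someone scoring rhomboidal plates. Since labs' results disagree, that person should compare tissues in their own samples, and try the hypothallus before calling unclear plates absent.

You, however, are counting and measuring epithallial cells. Crystallite shape doesn't enter into either task, and the hypothallus cannot supply those numbers. Spend your session on the outer edge, just as you intended.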